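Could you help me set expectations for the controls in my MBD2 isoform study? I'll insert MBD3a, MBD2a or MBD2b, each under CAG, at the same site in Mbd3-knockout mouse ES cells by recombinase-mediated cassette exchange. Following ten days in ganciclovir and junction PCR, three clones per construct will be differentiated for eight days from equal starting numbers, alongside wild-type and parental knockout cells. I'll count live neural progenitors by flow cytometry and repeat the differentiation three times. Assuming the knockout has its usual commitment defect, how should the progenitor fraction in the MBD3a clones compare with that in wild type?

MBD3a is the full-length form of the missing protein, so supplying it should restore NuRD assembly and the ability to leave pluripotency. The commitment defect of Mbd3-null cells is generally reversible, and CAG remains active through neural differentiation.

Unequal protein dose could make the constructs appear functionally different. However, cassette exchange places one copy at the same locus under the same promoter, removing the main sources of variation. Protein stability may still differ, and CAG will not reproduce endogenous levels exactly, but MBD3a would have to be severely underproduced, or abundant enough to disrupt the complex, for this control to fail. Neither is likely. An immunoblot beside wild type would identify an unusual clone that junction PCR had passed.

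The MBD3a clones should therefore give a progenitor fraction close to wild type, perhaps slightly lower, and well above the parental knockout. A rough expectation is recovery of 80–100% of the gap between knockout and wild type. That level then serves as the benchmark for full rescue when judging MBD2a and MBD2b.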